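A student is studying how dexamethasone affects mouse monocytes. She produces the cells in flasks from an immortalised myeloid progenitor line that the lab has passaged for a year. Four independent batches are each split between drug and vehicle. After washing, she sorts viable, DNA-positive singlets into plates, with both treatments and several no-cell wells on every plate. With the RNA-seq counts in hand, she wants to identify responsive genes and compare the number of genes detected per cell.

Question 1. When would plate-sorted monocytes need a haemoglobin covariate?

They would need one when red cells have been carried over from the starting material, as can happen with fresh blood. Lysis and washing leave some red cells and reticulocytes behind, and a DNA gate cannot exclude one that shares a droplet with a monocyte. The well passes quality control on the monocyte's genes while globin consumes part of its reads. Because this can affect a sizeable minority of wells, the analyst scores Hba-a1, Hba-a2, Hbb-bs and Hbb-bt in each and adjusts for the result.

Question 2. Does that reasoning apply to this student's plates?

It does not. Her monocytes came from a long-established myeloid line grown in flasks, so the suspension contained no red cells or reticulocytes to be sorted with them. The species, gate and plate format resemble those of a blood experiment, but none of them creates carryover. She has no reason to build globin tiers or to add a Ter119 exclusion gate.

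Question 3. How should she analyse the data?

She should follow the normal workflow. First, she confirms that the no-cell wells have very few counts, which checks for general contamination. Second, she plots total counts, detected genes and mitochondrial fraction, and removes failed or damaged cells using thresholds suited to those distributions. Third, she normalises and clusters the remaining cells, verifying monocyte markers and looking for separation by plate or batch.

Fourth, she adds up raw counts for each combination of batch and treatment, since the batches are her independent replicates. Fifth, she fits a count model containing batch and treatment, and reports fold changes with correction for multiple testing. Finally, she subsamples cells to a common depth, calculates the average number of detected genes in each sample, and compares drug with vehicle within batches.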